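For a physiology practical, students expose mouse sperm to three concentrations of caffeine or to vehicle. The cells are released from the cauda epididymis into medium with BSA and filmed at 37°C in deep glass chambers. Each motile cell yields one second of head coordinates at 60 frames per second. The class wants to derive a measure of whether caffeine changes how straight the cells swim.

Begin with a head followed for time T. Adding its frame-to-frame steps gives the path length L, while the distance between its first and last positions is D. Curvilinear velocity is VCL = L/T, straight-line velocity is VSL = D/T, and linearity is VSL/VCL = D/L.

Now consider what else could shorten D. A head fastened to the glass wobbles as the tail beats, so it may count as motile while going nowhere. If a fraction f remains fastened, mean VSL is approximately (1 − f) times that of the free swimmers.

This factor matters for fresh ejaculated mouse sperm, since around three quarters stick at least intermittently even with BSA present. Measuring them requires a nonadhesive surface tested with fresh ejaculate.

The class, however, has cauda sperm in albumin. Here f should be below about 0.1, leaving the factor close to one, so ordinary glass and the ordinary calculation apply. Compute D/L for each motile track, average it by mouse and dose, and compare each dose with the same mouse's vehicle control.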